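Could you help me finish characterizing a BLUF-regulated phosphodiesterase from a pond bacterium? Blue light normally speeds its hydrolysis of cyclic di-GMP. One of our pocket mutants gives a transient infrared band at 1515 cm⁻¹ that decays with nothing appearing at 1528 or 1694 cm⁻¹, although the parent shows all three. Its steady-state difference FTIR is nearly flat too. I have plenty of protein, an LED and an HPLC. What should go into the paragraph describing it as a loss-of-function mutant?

Measure hydrolysis under steady light before you give it that label. Your spectra can each overlook a working enzyme. A pulse may convert too few molecules to detect, yet if the signaling state lasts seconds, an LED can accumulate plenty of it. The FTIR does not settle matters, because any protein that is already lit-like in darkness is subtracted away.

Here is the order I would follow.

1. Take visible spectra of mutant and parent after dark adaptation and again with the LED on. A flavin red shift of just a few nanometers would hint at function. Continue even if you see none.
2. Run both proteins with substrate under continuous illumination, matching temperature, photon flux and enzyme concentration. This is the deciding experiment. Quench timed aliquots and quantify product by HPLC to obtain initial rates.
3. Repeat in darkness, including a blank without enzyme. Compare absolute rates. A mutant that outpaces the parent in the dark may have a pre-activated population, which would reduce both fold activation and the FTIR difference.
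4. Vary cyclic di-GMP and fit v = kcat[E][S]/(KM + [S]), provided the curve is hyperbolic. Give kcat, KM and kcat/KM, since a lower KM can offset slower turnover and leave efficiency close to the parent's.
5. If you switch to a continuous coupled readout, verify it against quenched reactions, adding the detection reagents after illumination. The pyrophosphate assay used for cyclases will not work for your reaction.

For now, write: "We detected no light state by transient infrared and little light-induced backbone change. Activity under sustained illumination remains to be determined."

Support for this caution is narrow and comes from cyclase work, and neither explanation has been quantified. Your mutant may really be inactive, and the HPLC rates will tell you.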